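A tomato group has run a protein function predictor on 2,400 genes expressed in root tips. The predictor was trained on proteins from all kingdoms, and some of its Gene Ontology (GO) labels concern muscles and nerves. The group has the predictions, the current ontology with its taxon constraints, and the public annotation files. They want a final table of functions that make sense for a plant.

Start by allowing every term experimentally supported in any green plant, plus its ancestors.

**1. Why not delete forbidden branches?**
They contain real plant biology. Epidermal cell fate specification is curated for root genes, although its ancestor, epidermis development, has been marked as absent from plants.

**2. What are the constraints for?**
They flag conflicts for individual review. Read the underlying annotations, keep real plant processes, reject apparent computational predictions, and recompute the ancestors.

**3. What happens to predictions outside the set?**
Replace each with its most specific allowed ancestor along every upward path, treating replacements as hypotheses.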